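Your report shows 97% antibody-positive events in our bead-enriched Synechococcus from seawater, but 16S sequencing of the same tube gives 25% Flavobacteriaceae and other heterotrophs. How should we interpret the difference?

Both results can be right. Cytometry gives the percentage of detected particles carrying antibody, while sequencing gives the share of amplified 16S copies. My best bet is that heterotrophs are attached to some Synechococcus, so the 97% should not be read as cell purity.

These are the explanations I would consider, in order:

1. Attached bacteria travel with the target. A Synechococcus cell or aggregate carrying flavobacteria counts as one positive event, but every genome contributes DNA. Gentle dispersal before a second enrichment should help. Try pipetting and brief bath sonication, checking that Synechococcus counts hold up. If they stay attached, try 0.25% trypsin-EDTA for 15 minutes at 37 °C, after bead binding and a wash but before magnetic separation. This can cut protein links between cells while preserving capture. It may not release cells held by polysaccharide and could harm Synechococcus or its antigen, so compare purity and recovery with an untreated half.

2. The cytometer may have missed free heterotrophs. A pigment trigger, or a scatter threshold or gate set around Synechococcus, can exclude them from the total. Rerun with SYBR Green, triggering on green fluorescence.

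3. Sequencing may overstate their numbers. Marine Synechococcus usually has two 16S copies, while many flavobacteria and other fast growers have three or more, and extraction and PCR add bias. Copy number correction gives a rough adjustment. If DNA yield was low, check an extraction blank too.

4. The antibody may bind some heterotrophs. Look for antibody-positive events lacking phycoerythrin and chlorophyll fluorescence. If there are many, titrate the antibody down or preadsorb it against the contaminants.

The quickest way to separate these is to examine a DAPI-stained aliquot by epifluorescence. Unpigmented cells stuck to orange-fluorescing Synechococcus support the first explanation, plenty of free ones suggest the second or fourth, and very few point to the third. Count a few hundred cells to get a direct purity estimate.

For now, report it as a Synechococcus-enriched fraction with both figures. That is often adequate for genomics, where reads can be binned, but bulk chemistry or activity will include a heterotroph contribution. If you need cleaner material, disperse it and sort single phycoerythrin-positive cells.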